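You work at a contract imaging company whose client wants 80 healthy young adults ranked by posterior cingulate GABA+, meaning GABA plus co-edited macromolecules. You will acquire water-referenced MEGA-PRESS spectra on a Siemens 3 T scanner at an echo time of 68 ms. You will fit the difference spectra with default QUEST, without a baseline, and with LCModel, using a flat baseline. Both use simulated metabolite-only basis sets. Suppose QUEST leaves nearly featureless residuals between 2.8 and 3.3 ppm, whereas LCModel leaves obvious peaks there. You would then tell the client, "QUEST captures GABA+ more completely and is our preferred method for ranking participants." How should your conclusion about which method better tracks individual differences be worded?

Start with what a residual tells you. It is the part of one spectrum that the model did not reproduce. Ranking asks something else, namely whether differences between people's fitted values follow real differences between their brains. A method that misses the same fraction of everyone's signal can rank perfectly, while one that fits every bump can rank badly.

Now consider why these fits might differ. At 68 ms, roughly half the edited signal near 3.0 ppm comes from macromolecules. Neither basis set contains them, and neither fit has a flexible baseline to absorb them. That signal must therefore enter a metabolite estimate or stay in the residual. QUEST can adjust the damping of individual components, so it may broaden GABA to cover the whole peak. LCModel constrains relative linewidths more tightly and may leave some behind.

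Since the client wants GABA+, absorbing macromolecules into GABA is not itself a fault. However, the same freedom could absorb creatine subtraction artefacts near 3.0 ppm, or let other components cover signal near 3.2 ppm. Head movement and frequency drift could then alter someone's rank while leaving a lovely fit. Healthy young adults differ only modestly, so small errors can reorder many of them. The scanner is a Siemens, and subtraction quality and co-editing can depend on how a sequence is implemented. So what does it leave near 3.2 ppm, and which component would take that up? With no baseline available, a featureless residual means that some metabolite has, and a broadened GABA peak is a close candidate.

The rest comes from limited experimental evidence on these programs, which the residuals could not have supplied. An unexplained feature at 3.2 ppm tends to be especially marked in Siemens spectra, and default QUEST tends to stretch GABA itself across it. Flat-baseline LCModel mostly leaves it unfitted. QUEST also tends to follow the expected rise in GABA+ with grey matter fraction somewhat less well. That is only a proxy for accuracy, so it supports a tentative preference.

Tell the client: "We provisionally favour LCModel for ranking participants. Its residual peaks are less concerning than QUEST's clean fit, which probably counts unrelated signal as GABA+ and is likely to track individuals worse." Overlay the separate fitted components on your mean spectrum to confirm the broadening.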